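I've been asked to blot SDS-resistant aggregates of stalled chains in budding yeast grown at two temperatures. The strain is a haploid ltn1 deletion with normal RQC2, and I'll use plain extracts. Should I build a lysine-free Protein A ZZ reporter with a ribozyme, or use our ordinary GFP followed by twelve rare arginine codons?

Stalling reporters often have a whole residue class replaced, which can disable more than the intended function. Replacing all the aromatics in TDP43's disordered segments, for example, stops droplets but separately harms splicing.

That danger requires the substitutions to be made. With Ltn1 present, lysines are removed to escape ubiquitylation. GFP then accumulates poorly, possibly through misfolding, and this reporter acquires tails without showing aggregates in plain extracts. That is when ZZ with a ribozyme earns its cloning time.

My strain has no Ltn1, so GFP can keep its lysines. I'll use the ordinary reporter, clear lysates at about 1,000 g for five minutes, boil in SDS and blot the whole gel, including the stack.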